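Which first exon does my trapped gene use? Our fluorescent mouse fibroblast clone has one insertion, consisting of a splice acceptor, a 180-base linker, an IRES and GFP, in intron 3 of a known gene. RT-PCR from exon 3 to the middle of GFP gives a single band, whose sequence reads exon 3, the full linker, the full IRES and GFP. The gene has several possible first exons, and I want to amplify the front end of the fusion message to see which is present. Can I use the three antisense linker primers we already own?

Most people would run ordinary 5' RACE from those linker primers, and here that is the right choice.

Priming ahead of an IRES goes wrong when splicing skips the designed acceptor and lands on a cryptic one near the reporter. The cells can still fluoresce, but the primer sites are lost, so an uncharacterized line calls for primers within GFP. Your RT-PCR has already addressed this. It was anchored in GFP, and its only product contains the whole linker and IRES. A bypassed message would have given a shorter product, which PCR generally favors. Your primer sites are in the mature RNA, and using them saves the enzyme from crossing a structured region.

1. Prepare intact RNA from the clone and treat it with DNase. Include the parental cells as a negative control.
2. Reverse transcribe with the linker primer nearest the IRES. Set up a second tube without enzyme to reveal DNA contamination.
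3. Attach the 5' adapter at the stage your kit specifies. A cap-selective protocol is preferable, because broken RNA and incomplete cDNA can masquerade as start sites.
4. Amplify with the outer adapter primer and the middle linker primer.
5. Dilute that reaction, then amplify with the inner adapter primer and the linker primer nearest the acceptor.
6. Clone and sequence each distinct band, whatever its size, since alternative first exons can differ considerably in length.
7. Trim the adapter and linker, and align the rest to the mouse genome. Real products should run through exon 3 into the linker, with proper splice sites between exons. Allow for an unannotated first exon far upstream.
8. Confirm each candidate by RT-PCR from that exon into the cassette, using a fresh RNA preparation.

If more than one first exon appears, report each, but don't treat band brightness after nested PCR as a measure of abundance. You have no need to replace your linker primers.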